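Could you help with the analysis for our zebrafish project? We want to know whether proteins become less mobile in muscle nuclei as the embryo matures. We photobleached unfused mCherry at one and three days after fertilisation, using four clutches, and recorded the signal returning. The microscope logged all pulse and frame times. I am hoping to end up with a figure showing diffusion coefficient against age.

The usual formula assumes one species and an instant bleach, so a slow pool of a few percent at one age could pass for a general slowdown.

Instead, simulate the logged bleach and imaging delay within each nuclear boundary, beginning with one species at both ages. Evidence for slow free fluorescent protein is mixed, so check whether the averaged residuals show an early misfit in clutch after clutch. Accept a second, slow species only if it cures that misfit, and then plot the fast coefficient and slow fraction in separate panels. Otherwise, plot the single coefficient.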